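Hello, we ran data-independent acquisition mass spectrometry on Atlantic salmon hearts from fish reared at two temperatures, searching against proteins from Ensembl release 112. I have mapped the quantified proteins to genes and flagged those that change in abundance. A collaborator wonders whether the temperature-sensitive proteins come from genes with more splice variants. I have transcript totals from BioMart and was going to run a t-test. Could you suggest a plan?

Your totals come from the annotation, so they inherit its limits whichever instrument picked the genes. That salmon release lists no gene above ten transcripts, possibly because of a pipeline cap. A t-test would take each ten as exact and could miss a real gap.

Start by making a frequency table for all annotated genes, including those you never detected, and confirm the cutoff. If long-read data exist, see whether genes listed with ten show more.

Then draw the distribution with "at least 10" as its last bar, and state what proportion of each group lands there. Use as background the quantified genes that were eligible for your abundance test.

Set the tens aside in both groups when averaging, while keeping them in the protein results. These averages apply only to counts of one to nine, and are not known to be less biased.

Replace the t-test with a permutation Wilcoxon test within abundance bands. Do it with the tens removed, then with them sharing the highest rank. If the answers conflict, tell your collaborator that the finding hinges on genes with uncertain totals.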